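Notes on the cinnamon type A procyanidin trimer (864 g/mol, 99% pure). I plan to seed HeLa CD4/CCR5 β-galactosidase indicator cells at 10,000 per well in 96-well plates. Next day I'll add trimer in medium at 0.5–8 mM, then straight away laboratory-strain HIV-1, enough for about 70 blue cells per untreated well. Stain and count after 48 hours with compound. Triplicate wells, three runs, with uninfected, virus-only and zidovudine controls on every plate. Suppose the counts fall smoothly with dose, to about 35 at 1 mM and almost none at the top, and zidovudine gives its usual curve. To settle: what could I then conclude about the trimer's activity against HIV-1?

I could conclude only that the trimer lowers the blue-cell count, with a midpoint near 1 mM. I couldn't yet call that antiviral activity.

The difficulty is the dose. At 864 g/mol, 0.5–8 mM is about 0.4–7 mg/mL of a tannin, left on the cells for 48 hours. Procyanidins bind proteins and membranes and can generate peroxide in medium, so cell damage is likely in this range. A cell must stay attached and make β-galactosidase to be counted, and losing half the cells would turn 70 into 35 just as smoothly as blocking half the infections. Zidovudine shows that the assay detects inhibition, but none of my controls shows whether cells tolerate the trimer.

I'll add uninfected plates with the same doses and exposure, and count viable cells after washing, avoiding MTT because polyphenols can reduce it directly. I'll also extend both series down to low micromolar levels. An antiviral claim needs infection to fall at doses well below those that harm the cells, ideally by tenfold or more.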